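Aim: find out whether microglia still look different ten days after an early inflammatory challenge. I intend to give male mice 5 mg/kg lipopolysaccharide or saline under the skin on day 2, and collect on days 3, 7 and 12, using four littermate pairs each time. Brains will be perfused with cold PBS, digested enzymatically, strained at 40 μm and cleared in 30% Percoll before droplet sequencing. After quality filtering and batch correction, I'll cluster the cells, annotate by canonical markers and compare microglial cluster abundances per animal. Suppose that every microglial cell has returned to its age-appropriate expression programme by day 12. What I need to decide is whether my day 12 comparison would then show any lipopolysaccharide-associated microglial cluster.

I start with microglia that, by your assumption, have the same expression programme in both groups on day 12. To get a treatment-associated cluster, something between the brain and the count table must act differently on the two groups.

Perfusion removes most blood cells, and then digestion gives living microglia time to change. If it is warm, some will induce Fos, Jun, heat-shock genes and chemokines, possibly forming their own cluster. However, saline cells experience this too. Earlier lipopolysaccharide could leave chromatin priming that alters the response despite normal resting expression, but that would have to shift a substantial share of cells across a cluster boundary. Against the strong shared response to dissociation, a modest change in intensity seems more likely. Cold processing or transcription inhibitors would reduce this possibility.

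Straining and Percoll then discard debris and some cells, and quality filtering removes more. These losses can distort proportions, but recovered microglia have little reason to be lost differently between littermates processed together. Batch correction is also more likely to shrink a difference than to create one.

Finally, I ask what else could be labelled microglia. Border macrophages and any lingering recruited monocytes survive this preparation and share Aif1, Csf1r and often Cx3cr1. They would mislead if pooled with microglia, but they normally separate using P2ry12, Tmem119 and Sall1 against Mrc1, Ms4a7 and Ccr2, and microglial identity is reasonably well developed by day 12.

I would therefore expect no lipopolysaccharide-associated microglial cluster at day 12. You should see shared developmental, cycling and perhaps dissociation-related clusters at similar abundances within littermate pairs, apart from sampling variation. Compare against day 12 saline animals, since normal maturation will separate the collection ages. That result would fit transcriptional recovery, although it would not establish a normal response to a second challenge.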